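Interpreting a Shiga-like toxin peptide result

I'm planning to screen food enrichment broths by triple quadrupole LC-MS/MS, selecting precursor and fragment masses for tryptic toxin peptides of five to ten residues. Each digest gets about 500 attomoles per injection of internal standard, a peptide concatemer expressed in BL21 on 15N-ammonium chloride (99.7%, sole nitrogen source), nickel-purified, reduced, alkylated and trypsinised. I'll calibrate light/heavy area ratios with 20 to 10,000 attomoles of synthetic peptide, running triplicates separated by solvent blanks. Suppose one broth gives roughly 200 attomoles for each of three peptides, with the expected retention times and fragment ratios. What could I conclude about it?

Three peptides agreeing in amount, retention time and fragment ratios, at ten times your lowest calibrator, indicate toxin in the broth. Unlabelled internal standard could mimic this, but it would have to supply 40% of the heavy signal. At 99.7% enrichment, essentially no molecules will have 14N at all of their six or more nitrogens. Even a rough 1% of unlabelled material from the starter culture would add only 5 attomoles.

With clean blanks, the positive reading holds. The broth contains Shiga-like toxin protein, yielding about 200 attomoles of each peptide per injection.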